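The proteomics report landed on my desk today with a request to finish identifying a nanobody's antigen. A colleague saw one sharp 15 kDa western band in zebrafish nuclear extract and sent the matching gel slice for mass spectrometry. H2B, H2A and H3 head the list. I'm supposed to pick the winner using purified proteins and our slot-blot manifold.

Ordinarily I'd apply one candidate per slot, but that would miss a nanobody needing the H2A–H2B dimer. The sharp western band doesn't exclude this, because comigrating chains may rejoin once detergent is gone. How often that happens is unknown.

I'll give assembled H2A–H2B and H3–H4 their own slots next to matching amounts of each constituent. If just a complex responds, I'll see whether an overlay of soluble partner, compared with buffer, makes the immobilized subunit detectable. Then I'll seek the same dependence by ELISA before naming the antigen.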